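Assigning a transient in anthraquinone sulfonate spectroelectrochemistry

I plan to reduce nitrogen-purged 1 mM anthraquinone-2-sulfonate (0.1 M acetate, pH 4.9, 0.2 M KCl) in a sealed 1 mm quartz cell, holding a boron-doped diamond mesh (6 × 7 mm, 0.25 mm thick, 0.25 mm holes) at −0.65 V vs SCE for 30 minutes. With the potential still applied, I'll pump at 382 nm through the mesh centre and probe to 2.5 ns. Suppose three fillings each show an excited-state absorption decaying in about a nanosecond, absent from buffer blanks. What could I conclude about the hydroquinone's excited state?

You could reasonably assign the absorption to the excited hydroquinone, most likely its lowest singlet, with a lifetime of about a nanosecond in this buffer.

The assignment would be in doubt if much oxidised quinone remained in the beam, so it is worth estimating how complete the electrolysis will be. At pH 4.9, −0.65 V is roughly 0.3 V negative of the two-electron, two-proton couple, which strongly favours the hydroquinone. Solution in the light path lies within about 0.4 mm of a centred mesh, or 0.75 mm if the mesh rests against one window. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, the depletion time constant is about two to eight minutes, so 30 minutes should leave a few percent at most. Fresh quinone diffuses only a millimetre or so sideways in that time and would have to pass 3 mm of working electrode to reach the centre. The sealed, purged cell and continued potential prevent reoxidation from building up.

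The pump also discriminates against any remainder, because the hydroquinone absorbs strongly near 382 nm, whereas the quinone peaks near 330 nm and has only a weak tail there. Residual starting material therefore cannot plausibly account for the signal.

The blanks exclude a response from the buffer or cell, the three fillings establish repeatability, and 2.5 ns covers about 90% of such a decay, enough to support the approximate lifetime.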